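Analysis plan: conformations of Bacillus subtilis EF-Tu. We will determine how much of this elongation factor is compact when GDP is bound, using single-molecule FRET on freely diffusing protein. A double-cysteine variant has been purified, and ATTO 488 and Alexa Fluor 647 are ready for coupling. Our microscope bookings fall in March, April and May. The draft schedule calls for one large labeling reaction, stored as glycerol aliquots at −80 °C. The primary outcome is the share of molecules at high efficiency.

We will instead label a small batch shortly before each booking and measure it without freezing. Thawed, labeled EF-Tu can unpredictably acquire a population at efficiency 0.9–1, even after flash-freezing in 25% glycerol, and our outcome would count it as compact. This is known for only one protein and dye pair, so we will check our own material. Frozen aliquots will serve as backups, each tested with GDP against never-frozen references. If its fraction above 0.9 exceeds the reference by more than fresh replicates vary, we will label new protein.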